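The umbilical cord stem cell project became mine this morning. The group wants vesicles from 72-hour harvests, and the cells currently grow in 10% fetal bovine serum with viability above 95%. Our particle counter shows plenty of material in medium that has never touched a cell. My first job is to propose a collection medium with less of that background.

Precipitate the serum with 10% polyethylene glycol (PEG) 6000: that will be my proposal. I add one volume of sterile 50% w/v stock to four of serum, hold it overnight at 4°C, spin for 30 minutes at 1,500 × g, and use the sterile-filtered supernatant at 5%. Ultrafiltration at 100 kDa cleans similarly but strips so much protein and growth factor activity that viable cells can lag even at 10% serum. PEG has little validation, so I will first compare 72-hour proliferation against untreated serum, both concentration-matched and at our usual 10%.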